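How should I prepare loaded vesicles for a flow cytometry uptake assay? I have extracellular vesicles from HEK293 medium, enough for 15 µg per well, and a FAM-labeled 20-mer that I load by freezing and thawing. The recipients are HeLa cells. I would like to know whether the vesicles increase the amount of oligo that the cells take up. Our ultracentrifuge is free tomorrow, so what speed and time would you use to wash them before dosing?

I would leave them unwashed. At 15 µg, a single ultracentrifugation can take away nearly all the vesicle-associated fluorescence, probably because few vesicles are recovered. A useful carrier would then appear to do nothing. You can account for the free oligo with a control.

Load the vesicles with 1 nmol of oligo in 20 µL of Opti-MEM, using three freeze-thaw cycles. Transfer everything to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum. Give other wells 1 nmol in the same buffer without vesicles, so that both contain 4 µM oligo. Match the full input, since most of it probably remains free. Include untreated and lipofected wells too.

After 4 hours, wash the cells and measure them. Report vesicle-well fluorescence minus oligo-only fluorescence, along with the percentage of positive cells. An excess does not establish encapsulation or entry into the cytosol.

The warning about spinning rests on one laboratory's experience. To test it, compare your prep on aldehyde/sulfate latex beads before and after a spin. If free oligo enters your cells readily, you will need a larger prep and a cleanup with verified recovery.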